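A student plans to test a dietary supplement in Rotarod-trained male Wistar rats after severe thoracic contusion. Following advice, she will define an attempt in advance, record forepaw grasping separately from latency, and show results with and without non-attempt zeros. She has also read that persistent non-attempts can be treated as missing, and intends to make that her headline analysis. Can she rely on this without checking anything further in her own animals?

1. Does her grasp record establish refusal?

No. It separates non-attempts from immediate falls, but non-graspers may be unwilling or unable. Excluding the most impaired would overstate recovery.

2. What must she check?

She should allow a preset number of retries and compare same-week locomotor score, weight, pain and grip against rats that stay on. Good retries or a match throughout make refusal likely.

3. Which analysis should lead?

Treating non-attempts as missing is only a first thing to try once refusal is indicated. She should show both and otherwise lead with zeros included.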